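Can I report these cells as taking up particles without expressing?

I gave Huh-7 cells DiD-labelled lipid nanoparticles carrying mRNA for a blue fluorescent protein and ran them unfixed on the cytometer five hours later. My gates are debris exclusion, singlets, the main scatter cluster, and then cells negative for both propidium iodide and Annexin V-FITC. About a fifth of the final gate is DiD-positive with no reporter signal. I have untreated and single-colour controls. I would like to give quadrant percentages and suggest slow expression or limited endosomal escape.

Best answer: Yes, that is a reasonable reading.

It becomes unsafe when "live" means only a generous scatter gate and a negative amine-reactive viability dye. Within hours, lipid nanoparticles can leave some cells damaged, with reduced forward scatter, nearly normal particle signal and almost no reporter. An amine-reactive dye may let many of them through, and they land in the very quadrant you are asking about.

Your cells, however, come from the main cluster and are negative for propidium iodide and Annexin V. Those stains catch essentially all of that damaged population, so it has already been removed and cannot account for your non-expressing fifth. You need no further viability experiment.

Compensate with your single-colour controls, set the quadrant boundaries from your controls, and report the percentages and median intensities along with the share of singlets that passed your gates. Offer delay and limited escape as candidate explanations, since one time point cannot tell them apart. A later harvest with absolute cell counts would help show whether these cells eventually express.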